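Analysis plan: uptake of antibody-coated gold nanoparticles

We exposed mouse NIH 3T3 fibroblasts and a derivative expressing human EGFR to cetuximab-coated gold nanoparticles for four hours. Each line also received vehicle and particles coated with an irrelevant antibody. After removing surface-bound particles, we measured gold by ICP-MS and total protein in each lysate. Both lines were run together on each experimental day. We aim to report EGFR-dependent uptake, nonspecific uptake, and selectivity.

A parental line's signal contains nonspecific uptake plus any uptake through an endogenous receptor that the targeting antibody recognizes. Where that second route may exist, as with cetuximab in hamster kidney cells, parental subtraction can overstate background, and each line needs its own control blocked with free antibody. Our host is a mouse line, and cetuximab does not bind mouse EGFR. That route is absent, so we will use the parental cells as background in the usual way.

1. We will divide the gold in each lysate by its total protein, so that differences in cell mass do not appear as differences in uptake.

2. We will subtract each line's mean normalized vehicle reading. The corrected values for cetuximab particles will be called E in the engineered line and P in the parent.

3. We will compare uptake of the irrelevant-antibody particles between the lines. Parental subtraction assumes similar nonspecific uptake, and these existing samples test that assumption. Any clear mismatch will be reported as a limit on the estimate.

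4. We will calculate EGFR-dependent uptake as E − P and the dependent fraction as (E − P)/E. These are the primary outcomes.

5. We will report P as nonspecific uptake and E/P as selectivity. If P is below the quantification limit, we will use that limit as the denominator and give selectivity as a lower bound.

6. We will average technical replicates within each day, calculate the outcomes for that day, and summarize across days with means and confidence intervals. Selectivity ratios will be summarized on a logarithmic scale.

No further treatment groups are needed. The report will name the host species and the antibody together, because our choice of background rests on that pairing and would need review if either changed.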